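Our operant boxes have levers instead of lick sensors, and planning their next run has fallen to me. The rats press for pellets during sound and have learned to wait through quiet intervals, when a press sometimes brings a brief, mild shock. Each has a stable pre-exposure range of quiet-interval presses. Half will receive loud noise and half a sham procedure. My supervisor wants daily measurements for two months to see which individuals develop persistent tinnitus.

My first thought was to stop shocking after exposure, lest the rats learn to treat their ringing as quiet. But the shock maintains the waiting. Without it, shams would also press beyond their old range, and I would misclassify them. I will carry the final training settings through both months for everyone, with the same mild current, no more than half of quiet presses punished, and the same session cap. Sparse punishment can leave tinnitus-like responding intact. Since I am extrapolating from licking, I must verify that sham pressing stays flat.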